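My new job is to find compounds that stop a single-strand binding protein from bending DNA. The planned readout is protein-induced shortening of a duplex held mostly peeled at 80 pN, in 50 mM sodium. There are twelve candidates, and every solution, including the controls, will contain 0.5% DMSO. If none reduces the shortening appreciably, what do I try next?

I'd ordinarily suspect a solvent difference, but the DMSO is matched throughout. What bothers me is the unused strand still dangling from the tether. A length gauge with a spare load path can respond simply because that path becomes connected, leaving less tension on each branch.

My protein might make that connection, as some probably do. If so, bending could be a small fraction of the readout, and a compound that abolished it would barely register. I might throw away the very inhibitor I want.

So before ordering more candidates, I'll work out what two coupled strands would do without bending. Going from 80 to 40 pN each takes them from about 0.60 to 0.55 nm/nt. An uninhibited signal near 0.05 nm/nt would make that my leading explanation. Then I'll anchor one strand to both beads, digest its complement, and remeasure at 80 pN in the same buffer. If most of the signal goes despite high occupancy, I'll retest all twelve on the single strand, nearer 10 pN, where bending should be easier to see.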